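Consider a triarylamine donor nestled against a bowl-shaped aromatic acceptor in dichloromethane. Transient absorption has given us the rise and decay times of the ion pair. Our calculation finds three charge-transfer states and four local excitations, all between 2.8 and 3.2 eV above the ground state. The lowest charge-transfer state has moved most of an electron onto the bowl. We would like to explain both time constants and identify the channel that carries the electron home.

These data come from a program that diagonalizes the electronic Hamiltonian, so configurations with similar energies emerge blended. Each state we label charge transfer may carry some local excitation.

Now, you might pair that state with the distant ground state and write

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²],

where Δq is the donor-minus-acceptor charge matrix. But look at the numerator. If blending adds a stray 0.04 e to Δq₁₂, a 3 eV gap and a denominator of 1.7 turn it into about 70 meV. The real coupling may be a few meV.

That is the likely reason pairwise recombination couplings can be 30 to 100 times too large, making rates three to four orders of magnitude too fast. Even a fairly pure state like ours can suffer. Separation couplings tend to move threefold at most, up or down.

So use multistate fragment charge difference. First, compute the states with an optimally tuned range-separated functional. Second, build Δq over all seven excited states, bright ones included, together with the ground state. Including the ground state is the choice that matters most.

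Third, diagonalize Δq and sort its eigenvectors into neutral blocks, with eigenvalues near zero, and charge-transfer blocks, near ±2. Fourth, transform the Hamiltonian into this basis and rediagonalize within each block. The elements connecting blocks are your couplings. Fifth, add higher states until they settle, especially for recombination.

Sixth, obtain driving forces from relaxed geometries with state-specific solvation. Seventh, assuming weak coupling and localized states, calculate Marcus–Levich–Jortner rates for every channel and combine them with internal conversion in a kinetic model.

The evidence for these error sizes is narrow, and laboratories differ, so compute both sets of couplings yourself. Then compare with our time constants, remembering that errors in driving force or reorganization energy also shift inverted-region rates strongly.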